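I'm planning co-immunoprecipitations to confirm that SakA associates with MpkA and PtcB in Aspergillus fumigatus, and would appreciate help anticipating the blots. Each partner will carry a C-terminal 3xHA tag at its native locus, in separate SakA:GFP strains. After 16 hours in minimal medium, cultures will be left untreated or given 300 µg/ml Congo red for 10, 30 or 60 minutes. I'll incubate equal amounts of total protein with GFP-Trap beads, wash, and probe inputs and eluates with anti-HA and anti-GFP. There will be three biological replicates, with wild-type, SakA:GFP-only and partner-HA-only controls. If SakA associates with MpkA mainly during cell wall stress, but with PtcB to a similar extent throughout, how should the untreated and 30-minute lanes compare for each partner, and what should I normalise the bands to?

GFP-Trap captures SakA:GFP, so eluate anti-GFP reports bait recovery and eluate anti-HA reports the partner that accompanied it. A tag could disturb a partner's function, but 3xHA is only a few kilodaltons, expression is native, and the same tagged protein is present at every time point, so it is unlikely to create a stress-dependent difference.

For MpkA, expect a faint or absent HA band in the untreated eluate and a clearly stronger one at 30 minutes. For PtcB, expect clear bands of similar intensity in both. SakA:GFP recovery should be comparable across these lanes. Wild-type and SakA:GFP-only samples should lack specific HA bands, while partner-HA-only samples should show HA in the input and little or none in the eluate.

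Using unsaturated exposures, divide each eluate HA signal by the SakA:GFP signal in that same eluate. Check input HA against total protein, and account for any change in partner abundance. Across the three replicates, the ratio should rise with Congo red for MpkA and stay roughly flat for PtcB.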